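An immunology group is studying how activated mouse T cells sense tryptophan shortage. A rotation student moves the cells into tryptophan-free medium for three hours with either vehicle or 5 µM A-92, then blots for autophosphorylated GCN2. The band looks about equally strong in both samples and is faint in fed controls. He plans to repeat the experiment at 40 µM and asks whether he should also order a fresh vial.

**1. Does his blot show that the inhibitor failed?**

It does not. Autophosphorylation at this site, Thr899 in human GCN2, can survive A-92 doses that already block phosphorylation of eIF2α. The vial may be fine, and jumping to 40 µM risks inducing phospho-eIF2α with the drug itself.

**2. What should he run next?**

He should treat fed and deprived cells for three hours with vehicle or doubling doses from 1.25 to 20 µM, then probe phospho-eIF2α (Ser51), total eIF2α and a loading control. Using phospho-to-total ratios, he calculates (deprived with drug − fed with vehicle) / (deprived with vehicle − fed with vehicle). The right dose is the smallest that gives roughly zero without increasing the ratio in fed cells. The GCN2 band need not fade.

**3. Can he assume that T cells behave this way?**

He cannot, because observations differ from lab to lab. He should check that GCN2-deficient T cells show similar suppression and a similar phenotype. If other eIF2α kinases are activated too, he should aim for the level in those cells after deprivation.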